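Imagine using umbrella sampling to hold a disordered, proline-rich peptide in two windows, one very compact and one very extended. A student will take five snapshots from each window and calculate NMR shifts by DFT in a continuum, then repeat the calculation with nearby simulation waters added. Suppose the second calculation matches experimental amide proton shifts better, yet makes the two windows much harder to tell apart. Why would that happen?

**Question 1. What has changed, and what explains it?**

Agreement with experiment concerns where the shifts lie. Separation concerns the distance between the window means divided by their pooled standard deviation. With about five snapshots per state, waters improve amide proton agreement and remove most of an already weak separation.

The leading explanation, still unproven, is that each snapshot captures a different water arrangement, widening the spread within each window. Another is that the continuum inflates the gap because it lacks hydrogen bonds to water. The model with the higher separation is therefore not automatically the more accurate one.

**Question 2. How should the student search for distinguishing nuclei?**

She should begin with PPM, SPARTA+ or UCBShift-X, which outperform DFT at separating the states and take far less time. She should test every nucleus against a separation threshold of 3.29, since atom type is an unreliable shortcut. Only a minority will pass.

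For nuclei beyond those programs, her default is DFT in COSMO alone, with a dielectric constant of 78.4. Because laboratories have reached differing results, she should first compare identical snapshots with and without waters within 4 Å, on several residues chosen before any DFT is seen. A consistent loss supports omitting waters, although it does not identify the cause. Where useful separation is maintained or improved, the waters stay. If nothing separates either way, she needs other residues.

**Question 3. Can she use a nucleus that passes only without waters?**

She needs one more calculation first. Holding each peptide snapshot still, she should generate independent water arrangements and average the shifts until the means are steady. If the gap becomes much smaller than it was in continuum, she should reject the nucleus as a likely false positive. If the separation comes back, she should use it.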